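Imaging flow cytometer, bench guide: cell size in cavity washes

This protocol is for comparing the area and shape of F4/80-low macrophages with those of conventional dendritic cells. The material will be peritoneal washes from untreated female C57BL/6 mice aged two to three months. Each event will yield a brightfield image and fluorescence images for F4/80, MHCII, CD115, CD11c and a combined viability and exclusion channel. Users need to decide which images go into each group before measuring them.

1. Include RELMα in the panel. Grouping images by CD115 alone would put probable dendritic cells into the macrophage measurements, because F4/80-low MHCII+ cells displaying CD115 together with CD11c are not one cell type. Adding CD64 would not sort them out.

2. Complete surface labeling first. Then fix, permeabilize and label RELMα, which the antibody must enter the cell to reach.

3. Acquire a fluorescence-minus-one sample to establish where real RELMα signal begins.

4. Keep focused single cells that are F4/80-low and MHCII+, rejecting dead cells, B and T cells, eosinophils and neutrophils. The rules below hold only inside this population.

5. File CD115− CD11c+ images under dendritic cells and CD115+ CD11c− images under macrophages. Neither needs further evidence.

6. Move RELMα+ CD115+ CD11c+ images into the macrophage set. These cells come from monocytes, and rejecting them for their CD11c would leave the set incomplete.

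7. Make a third gallery, titled "probable dendritic cells," for double positives without RELMα. A few or more might be monocyte progeny not yet producing the protein, so calculate area and shape for this gallery on its own.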